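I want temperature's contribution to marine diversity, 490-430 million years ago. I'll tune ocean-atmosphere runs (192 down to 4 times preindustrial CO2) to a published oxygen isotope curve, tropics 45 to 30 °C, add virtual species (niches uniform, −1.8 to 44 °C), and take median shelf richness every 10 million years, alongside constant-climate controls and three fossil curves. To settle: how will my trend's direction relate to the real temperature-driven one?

What sets the direction here, I think, is where the shelves sit relative to the richness peak. Niches spread evenly between −1.8 and 44 °C overlap most near 21 °C. Cooling the tropics from 45 to 30 °C moves them towards that peak, although cold shelves may lose species.

Could another temperature curve reverse this? The isotopes also record seawater composition, ice volume and burial alteration, and sample preparation can add offsets. Tuning CO2 passes all of these into the model as temperature. But reversal would require real warming, or shelves cool enough that most were moving away from the peak. That takes an error of roughly ten degrees or more. Carbonate and the more resistant conodont phosphate both indicate Ordovician cooling, and late Ordovician glaciation supports it independently. I expect the choice of curve to affect size and timing much more than direction.

The niche ceiling also does a second job: it empties any shelf above 44 °C, although the early tropics were inhabited. That probably exaggerates the rise, especially if many empty cells depress the starting median. Still, raising the ceiling to 50 °C only shifts the peak to about 24 °C, so tropical cooling remains beneficial.

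I expect your trend to rise overall, most likely in the same direction as the real temperature-driven one, with possible flattening at the cool end. The constant-climate runs will help separate out geography, but I would treat the size of temperature's contribution as conditional on the curve and niche limits.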